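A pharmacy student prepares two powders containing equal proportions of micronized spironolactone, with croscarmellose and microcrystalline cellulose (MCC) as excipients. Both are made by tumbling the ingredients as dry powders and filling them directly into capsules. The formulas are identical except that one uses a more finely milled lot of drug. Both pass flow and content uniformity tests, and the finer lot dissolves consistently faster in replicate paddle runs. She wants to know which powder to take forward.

**1. When would the stage at which MCC is added need its own investigation?**

It needs attention when a drug solution is dried in contact with MCC. Release may then be slower or faster than from a dry blend, and neither high solubility nor low crystallinity settles which. Because laboratories report differing outcomes, a formulator should check directly. She would load the croscarmellose alone, add MCC once it is dry, and compare the product with a dry blend and the same formula dried with MCC.

**2. Does that concern apply to these capsules?**

It does not, because the ingredients were only tumbled dry. The drug was never in solution during manufacture, so nothing was deposited on the MCC by evaporation. Making solvent-treated controls would test a process she does not use.

**3. How should she interpret the curves and proceed?**

The usual explanation holds. Finer particles expose more surface to the medium and so dissolve sooner. Since flow and uniformity are acceptable, she should advance the finer lot and record its particle size distribution for the specification.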